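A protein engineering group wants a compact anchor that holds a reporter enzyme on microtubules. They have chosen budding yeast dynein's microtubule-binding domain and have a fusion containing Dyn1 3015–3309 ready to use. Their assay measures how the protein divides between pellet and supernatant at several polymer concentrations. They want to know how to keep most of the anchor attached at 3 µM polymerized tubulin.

Each pellet samples an equilibrium between free anchor A and bound anchor AT. Since Kd = [A][T]/[AT], excess polymerized tubulin T gives fraction bound = Bmax × T/(Kd + T), where Bmax is the binding-competent fraction.

Attaching three quarters of the competent anchor at 3 µM therefore requires a Kd of 1 µM. An anchor ninefold weaker would be only a quarter bound.

Kd depends on conformation, which depends on how the stalk helices align. The fusion boundaries set that alignment, and 3015–3309 behaves as the weak 89:82 register. The remedy must therefore change the junctions.

Graft Dyn1 3097–3220 into the seryl-tRNA synthetase scaffold, directly between 23 residues of its outgoing helix and 29 of its return helix, without flexible linkers. Expect a Kd near 1 µM. Alternatively, use 3019–3309 (85:82), four residues shorter than the present fragment, and lock it with a K3077C/A3250C disulfide, provided the enzyme tolerates non-reducing conditions.

The graft's roughly ninefold advantage is an uncertain estimate, so titrate the finished anchor beside the original and fit both curves.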